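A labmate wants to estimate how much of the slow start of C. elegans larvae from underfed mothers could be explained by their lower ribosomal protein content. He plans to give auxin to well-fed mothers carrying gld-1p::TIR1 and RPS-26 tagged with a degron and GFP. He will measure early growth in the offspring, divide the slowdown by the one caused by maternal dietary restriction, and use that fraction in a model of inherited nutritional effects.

Use sun-1p::TIR1, and match the drop in hatchling RPS-26 to the dietary one before calculating any fraction. This driver lowers the protein in hatchlings and slows their early growth. A gld-1p line leaves their levels unchanged, even with mothers raised on 1 mM auxin. His fraction could therefore come out near zero simply because the larvae were never depleted, and the model would wrongly dismiss ribosomes. The contrast rests on one line of each kind under different regimens, but sun-1p is the sound starting point.

He should rear mothers with ample food at 25°C, transfer L4s to 250 µM IAA, and harvest embryos 24 hours later for hatching without auxin. The reference group should be the same strain left untreated, since the tag itself slightly reduces size.

At hatching, GFP per pixel should be roughly a tenth lower, much as after maternal dietary restriction. Titrating auxin is a workable way to improve the match. As the deficit largely fades during L1, he should take frames every 10 minutes and fit growth from about 2.5 to 6 hours. Only batches with confirmed depletion should enter the model.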